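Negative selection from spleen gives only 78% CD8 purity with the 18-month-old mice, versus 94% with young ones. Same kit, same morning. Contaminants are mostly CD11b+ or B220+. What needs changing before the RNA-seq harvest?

Most likely you're overloading the depletion reagents. Old spleens often contain proportionally fewer CD8 cells and more myeloid cells and age-associated B cells, so the usual dose falls short.

Split one aged spleen before the harvest and compare your current protocol with these changes:

- Count all nucleated cells and use 1.5 to 2 times the cocktail and beads.
- Add a second magnet pass or fresh column to catch escaping labeled cells.

Filter out clumps, and exclude mice with tumors or marked splenomegaly.

For RNA-seq, I'd ideally follow enrichment by sorting live CD8+ CD11b− B220− singlets, since unequal contamination will masquerade as an aging signature. Process both ages identically, aiming above 95%. Record CD44 and CD62L too, because old mice have far fewer naive cells.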